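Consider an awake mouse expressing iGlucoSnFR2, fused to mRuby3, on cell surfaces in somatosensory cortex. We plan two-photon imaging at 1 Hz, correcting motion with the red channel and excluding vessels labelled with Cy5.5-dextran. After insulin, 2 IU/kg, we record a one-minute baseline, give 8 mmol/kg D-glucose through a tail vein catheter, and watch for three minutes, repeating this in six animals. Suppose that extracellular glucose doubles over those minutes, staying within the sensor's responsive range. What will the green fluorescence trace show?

I start with what this sensor needs. It couples a glucose-binding protein to circularly permuted GFP and brightens on binding. Calibration in solution or cultured cells relies on access to glucose, steady pH and a stable light path. Surface expression provides the access, so I need to ask whether cortex supplies the other two after a bolus.

The dose is about 0.2 mmol in a 25 g mouse. Spread over body water, that adds roughly 10 to 15 mOsm, or 4 to 5 percent, with a larger, brief plasma peak. Could the resulting water shift mimic glucose? The sensor is anchored to membranes, so it doesn't concentrate like a dissolved dye when extracellular fluid moves. Tissue would have to shrink substantially to rival the response to doubled glucose, whereas I expect a few percent at most. Such changes would also appear in the fused mRuby3.

Blood volume changes can alter light absorption even with vessels masked, and GFP is sensitive to pH. However, cortical extracellular fluid is buffered, and this dose gives me little reason to expect a large pH shift or sustained optical change within three minutes. A small transient around injection seems more plausible.

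I expect green fluorescence to rise from its low post-insulin baseline, beginning within roughly tens of seconds and climbing over the three minutes as glucose enters the brain. Red should stay nearly flat, so the green-to-red ratio rises too. The increase will mainly reflect glucose, though it should be less than twofold because the sensor has baseline fluorescence and saturable binding.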